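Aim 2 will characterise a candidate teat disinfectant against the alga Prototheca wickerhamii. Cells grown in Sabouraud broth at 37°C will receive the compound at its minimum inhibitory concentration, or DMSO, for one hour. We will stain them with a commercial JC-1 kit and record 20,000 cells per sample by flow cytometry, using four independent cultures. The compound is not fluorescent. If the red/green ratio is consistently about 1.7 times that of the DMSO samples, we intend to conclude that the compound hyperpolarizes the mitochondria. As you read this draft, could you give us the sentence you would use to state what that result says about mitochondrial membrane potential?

Four independent cultures and 20,000 events should establish a 1.7-fold shift adequately, and the vehicle control covers DMSO. The compound contributes no fluorescence, and Prototheca lacks chlorophyll, so the usual red background of algae is not an objection. My concern is what the ratio measures in this organism.

The inference assumes that treated and control cells give JC-1 equal access to their mitochondria. Red aggregates form when the local dye concentration becomes high enough, and that depends on the amount reaching the cytoplasm as well as on mitochondrial potential. Taking a ratio compensates reasonably for cell size, but it cannot cancel a loading difference, because aggregation is nonlinear. Prototheca has a tough, poorly permeable wall, and a kit's staining conditions cannot be assumed to bring it to equilibrium.

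Now consider a disinfectant acting for an hour at an inhibitory concentration. Disturbing the envelope or impairing efflux is an entirely plausible action, and either could admit more dye. Mitochondria at unchanged, or even somewhat reduced, potential could then look redder in every replicate. Dye might also aggregate on damaged cell material. Gross killing would more probably collapse the ratio, but subtler permeabilisation need not, and could escape a viability stain.

Real hyperpolarisation remains possible, for example through ATP synthase inhibition, but nothing proposed favours it over altered loading. An uncoupler would test whether the red signal requires energised membranes. Even a clean collapse would not settle the claim, however, since extra dye entering normally polarised mitochondria would also be released.

I would write: "One hour at the MIC increased the JC-1 red/green ratio about 1.7-fold relative to DMSO; because treatment may alter dye entry or retention, this result does not by itself establish a change in mitochondrial membrane potential." Altered loading is an unproven risk, but I am confident this design cannot exclude it, so remove the hyperpolarisation claim.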